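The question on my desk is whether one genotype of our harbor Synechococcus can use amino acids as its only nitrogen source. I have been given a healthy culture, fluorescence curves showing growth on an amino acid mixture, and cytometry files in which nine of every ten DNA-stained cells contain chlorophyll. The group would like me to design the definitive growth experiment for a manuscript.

The unpigmented cells could be releasing ammonium from those amino acids, so I first need a pure clone. Liquid dilution removes bacterial support, while pour plates probably let contaminants swim to colonies. I will seed 0.3% agarose medium with 100,000 live helpers/mL, overlay a 0.2 µm filter for chemical exchange, and deposit about one cyanobacterium per 10 µL drop. Drying every drop completely keeps contaminants from moving. If colonies roughly equal cells deposited, single-cell origin is supported. Only clones passing broth and SYBR checks after scale-up will enter the nitrogen experiment.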